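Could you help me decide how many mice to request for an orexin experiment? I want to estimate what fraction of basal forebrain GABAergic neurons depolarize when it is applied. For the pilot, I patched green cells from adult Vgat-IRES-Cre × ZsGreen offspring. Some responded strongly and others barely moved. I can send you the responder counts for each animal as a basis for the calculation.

Normally you would calculate sample size from those counts, but your responders may include cholinergic neurons. This cross preserves developmental Cre activity and can label most of them.

Repeat the pilot in adult Vgat-IRES-Cre mice, injecting about 30 nl of Cre-dependent fluorophore AAV and patching four weeks later. Base your request on that response fraction. Labeling differs across labs, so check Vgat by in situ hybridization and cholinergic contamination by ChAT staining. For a cholinergic comparison, a ChAT-Cre cross is usually as specific as virus, but stain to verify either.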